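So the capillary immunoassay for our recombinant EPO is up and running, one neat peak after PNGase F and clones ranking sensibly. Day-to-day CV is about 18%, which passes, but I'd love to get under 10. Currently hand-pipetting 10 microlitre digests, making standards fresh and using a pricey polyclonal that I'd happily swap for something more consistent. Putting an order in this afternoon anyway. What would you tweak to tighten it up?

I'd change the standards first, because making them fresh builds a new dilution error into every day. Prepare one large batch with carrier, such as 0.1% BSA, and freeze single-use aliquots at minus 80°C. Digest them alongside the samples, with a frozen control supernatant in every run.

Next, scale the digests to 30 to 50 microlitres, use a master mix, keep transfers above 5 microlitres and incubate in a thermocycler with a heated lid. That cuts both pipetting error and evaporation.

The polyclonal is unlikely to cause daily scatter within one lot, but a recombinant monoclonal is better insurance against lot changes. Choose one validated on denatured EPO, ideally after PNGase F or with an epitope clear of Asn24, Asn38 and Asn83 (mature numbering). The digest converts those to aspartate, so even a glycan-independent clone may lose binding if its epitope spans one. Check it against your deglycosylated material and titrate it to near saturation. Keep the polyclonal until they agree on clone ranking.

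This afternoon I'd order low-binding tubes, good plate seals, a single lot each of EPO standard and PNGase F, and trial sizes of two monoclonals against different epitopes, with a matching secondary.

Then run three independent digests of the control, each in duplicate, on three days. Scatter between duplicates points to loading or the capillaries, between digests to preparation, and between days to calibration. If you're still above 10%, replicate the noisiest step, or normalise to the control if whole runs shift together.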